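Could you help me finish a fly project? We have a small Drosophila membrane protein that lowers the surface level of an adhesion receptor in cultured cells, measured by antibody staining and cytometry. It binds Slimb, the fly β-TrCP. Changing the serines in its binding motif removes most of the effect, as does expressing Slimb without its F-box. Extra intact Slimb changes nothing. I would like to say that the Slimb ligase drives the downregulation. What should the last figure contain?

Build the figure around cells that lack endogenous Slimb, comparing your protein with its serine mutant before and after you put Slimb back. So far you have disabled one docking site twice, once by altering it and once by plugging it. Any other protein using that site could have been lost both times. Intact Slimb may occupy it less persistently, so its harmlessness does not identify the partner.

Begin with two non-overlapping double-stranded RNAs and an irrelevant control. Flies have a single β-TrCP gene, so there is no second paralog to deplete. Quantify the remaining Slimb, by immunoblot if possible, and confirm that degradation of a known substrate, such as Armadillo, fails.

Next, stain cells carrying your protein or empty vector under every RNA treatment. Calculate R as the signal with your protein divided by the matching empty-vector signal. Depletion alone can shift surface levels as much as twofold, so a shared baseline would mislead you. Activity is abolished if R reaches one, intact if R matches the control treatment, and reduced if it lies between. Assay total receptor and adhesion separately.

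If the effect disappears, rescue it with RNAi-resistant Slimb. If it stays, say only that it persists after knockdown, however much Armadillo accumulates. Your protein may need very little ligase.

Then make the knockout, inducibly if permanent loss harms growth. Determine R for both versions of your protein in parental, null and reconstituted cells. You can credit Slimb with the motif-dependent effect if wild type becomes as weak as the mutant and recovers on reconstitution. If wild type remains stronger in null cells, you have support for a Slimb-independent function of the motif.

The precedent is a single protein in a few human lines, and groups disagree about it, so let your fly cells decide the wording.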